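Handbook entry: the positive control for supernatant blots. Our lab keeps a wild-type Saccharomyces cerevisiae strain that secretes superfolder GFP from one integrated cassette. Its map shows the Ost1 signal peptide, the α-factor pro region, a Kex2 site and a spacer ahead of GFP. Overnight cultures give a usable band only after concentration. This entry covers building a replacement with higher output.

The telling detail is a pro region behind cotranslational Ost1. Its main benefit for this GFP, rescuing posttranslational endoplasmic reticulum (ER) entry, is redundant there.

1. Attach Ost1 directly to GFP, preserving cleavage. Despite quicker ER exit, the hybrid secretes less and suffers heavier Vps10-dependent vacuolar loss.
2. Blot medium and cells from both strains, because results differ between labs.
3. Reconsider for Pichia pastoris, because the hybrid performs well there.
4. For other proteins, including fluorescent ones, compare yield and processing using Ost1 alone, the hybrid and the complete α-factor leader, because rankings change.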